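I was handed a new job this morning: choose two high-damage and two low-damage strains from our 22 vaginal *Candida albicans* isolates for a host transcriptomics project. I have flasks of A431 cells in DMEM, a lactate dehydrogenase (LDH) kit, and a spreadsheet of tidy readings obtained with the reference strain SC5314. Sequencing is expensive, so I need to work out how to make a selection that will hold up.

I should run the infections in serum-free, phenol red-free RPMI-1640, including the yeast dilutions. Damage needs hyphae, and most vaginal isolates make few in serum-free DMEM. Those tidy readings cannot reassure me, because SC5314 is filamentous enough to work where the others fail. In DMEM, I could end up choosing strains from noise.

I'll move the cells into RPMI, let them reach confluence, and withdraw serum overnight. A well of 50,000 cells then gets 100 µL of fresh medium plus 500 yeasts in 100 µL. After 24 hours at 37°C in 5% CO₂, I'll spin gently and read supernatant LDH. My score will be 100 × (isolate − uninfected)/(reference − uninfected), all from one plate. Scores around 10–30% would be ordinary, so I won't try boosting them with serum, which raises background.

Support for this setup comes from just one cell line, and our stock may behave differently. I'll pilot a few isolates, checking for hyphae, healthy controls and signal above background. My final four will be those that score consistently across separate experiments.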